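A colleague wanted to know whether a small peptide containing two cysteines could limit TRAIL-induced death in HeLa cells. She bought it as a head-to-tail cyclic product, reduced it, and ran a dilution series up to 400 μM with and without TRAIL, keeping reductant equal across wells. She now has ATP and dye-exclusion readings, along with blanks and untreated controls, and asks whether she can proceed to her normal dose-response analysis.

She can. The time to suspect the material is when a short linear peptide has terminal cysteines and free ends, because high doses of that form may injure cells even though its acetylated, amidated counterpart protects them. Her peptide is joined head to tail, so it has no free ends and nothing to cap. She should subtract the blanks, express each ATP reading as a percentage of untreated cells, and compare TRAIL plus peptide with TRAIL alone. Her peptide-only wells and dye readings provide the ordinary checks on tolerance and survival.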